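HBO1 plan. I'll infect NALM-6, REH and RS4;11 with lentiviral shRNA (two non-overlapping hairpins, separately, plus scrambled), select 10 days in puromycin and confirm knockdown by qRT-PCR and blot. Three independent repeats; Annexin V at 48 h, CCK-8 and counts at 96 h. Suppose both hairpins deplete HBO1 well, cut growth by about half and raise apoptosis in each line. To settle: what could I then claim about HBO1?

Lentiviral knockdown with drug selection was largely worked out in easily infected, continuously dividing lines. It assumes that cells take up the vector, tolerate selection and keep expressing the hairpin. Your suspension lines can be harder to infect, but they divide indefinitely, and your blot checks the outcome directly. Ten days of selection could favour cells that tolerate HBO1 loss, but that would tend to shrink the effect you see.

The method also assumes that the hairpin acts through its intended target. Each can repress other transcripts through its seed sequence, which a scrambled control cannot reveal. However, two non-overlapping hairpins would have to cause similar damage independently across three lines. That is possible, but considerably less likely than their shared depletion of HBO1 being responsible, provided their seeds differ.

Finally, CCK-8 assumes constant reducing activity per cell, which loss of a chromatin regulator could alter. Your counts and Annexin V results do not depend on that assumption, so their agreement deals with it.

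You could claim that HBO1 supports growth and survival in these three B-ALL lines in culture, with depletion roughly halving growth and increasing apoptosis. Rescue with a hairpin-resistant cDNA would strengthen the attribution, but the claim is reasonable without it. The experiment would not show that acetyltransferase activity is the required function, that apoptosis explains the whole growth deficit, or that the dependence is specific to leukaemia or holds in patients.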